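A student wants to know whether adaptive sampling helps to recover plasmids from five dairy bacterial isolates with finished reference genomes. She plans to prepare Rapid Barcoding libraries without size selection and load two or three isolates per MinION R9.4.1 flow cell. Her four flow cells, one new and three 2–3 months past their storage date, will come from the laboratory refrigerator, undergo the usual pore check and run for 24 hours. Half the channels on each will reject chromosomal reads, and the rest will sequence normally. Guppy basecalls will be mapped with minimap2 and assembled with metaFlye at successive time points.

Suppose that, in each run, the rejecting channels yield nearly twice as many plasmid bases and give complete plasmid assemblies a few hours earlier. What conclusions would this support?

The readout is the number of plasmid-mapping bases accumulated by each half of a flow cell. It depends on how many pores are active, how often they capture plasmid fragments and how long they spend on chromosomal DNA. If rejection achieved nothing, the halves would give similar plasmid yields, or the rejecting half would give fewer through pore blocking. The plasmid percentage could rise merely because chromosomal reads were truncated, but a rise in absolute plasmid bases requires more plasmid DNA to be read.

The age of three flow cells is one possible concern, since deterioration could reduce yield or read quality. However, a few extra months of refrigeration mainly costs active pores, which the pore check reveals, while read length is set largely by the library. Both halves also share the same age, library and run conditions. To mimic the result, the rejecting half would need nearly twice as many working pores in all four runs, including the new flow cell. That is implausible, and active channel counts would expose it. Poorer accuracy would tend to hinder rejection decisions and shrink the benefit.

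Insertion sequences shared between chromosome and plasmids could also cause some reads to be misassigned, or some plasmid reads to be wrongly rejected. These effects would be concentrated around repeats identifiable in the finished references. Short, misassigned chromosomal fragments would not complete plasmid assemblies hours sooner.

The result would therefore support the conclusion that chromosomal depletion enriches plasmid sequence nearly twofold and shortens the time to complete assembly in these isolates, even on moderately expired flow cells that pass the pore check. A modest gain is reasonable for unselected rapid libraries, because rejecting short fragments saves little pore time. It would not establish that old and new flow cells give equal output, that normal sequencing would ultimately miss these plasmids, or that the benefit extends to isolates lacking a suitable chromosomal reference.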